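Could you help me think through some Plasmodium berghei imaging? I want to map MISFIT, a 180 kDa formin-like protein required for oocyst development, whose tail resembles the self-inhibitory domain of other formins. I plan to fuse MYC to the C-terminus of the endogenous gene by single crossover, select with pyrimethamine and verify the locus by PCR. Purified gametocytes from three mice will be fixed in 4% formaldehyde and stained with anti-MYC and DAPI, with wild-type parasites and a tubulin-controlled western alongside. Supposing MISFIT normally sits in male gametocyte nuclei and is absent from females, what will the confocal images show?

You should see anti-MYC signal overlapping the DAPI-stained nucleus in male gametocytes, with females and wild-type parasites showing only background. Males can be recognised by their larger nucleus, and the western should give a band near 180 kDa in the tagged line alone.

Single-crossover tagging keeps the native promoter, so male-specific expression should be preserved. The tag does sit beside a possible self-inhibitory tail, but to change these images it would have to disrupt nuclear targeting or destabilise the protein. MYC is a short peptide that leaves the tail sequence intact, so either is unlikely, and a modest change in formin activity should still leave the protein in the male nucleus.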